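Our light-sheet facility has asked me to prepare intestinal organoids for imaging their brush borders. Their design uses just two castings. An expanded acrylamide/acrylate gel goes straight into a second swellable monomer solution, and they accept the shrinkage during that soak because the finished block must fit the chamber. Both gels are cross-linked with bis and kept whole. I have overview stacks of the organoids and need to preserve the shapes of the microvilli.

Finished bis gels contain dangling vinyl groups that a later polymerization can capture. Even with only two castings, then, my networks could bond and swell unevenly, however thoroughly I rinse. Before the second monomer soak, I will exhaust those groups in water containing only 0.2% ammonium persulfate and 0.2% TEMED, swirling gently for 2.5 hours at 37 °C. Water washes follow, 30 minutes at that temperature and 30 at ambient, to prevent premature setting. I do not know how much this design will gain, so I will check scale and distortion against organoids prepared without the treatment.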